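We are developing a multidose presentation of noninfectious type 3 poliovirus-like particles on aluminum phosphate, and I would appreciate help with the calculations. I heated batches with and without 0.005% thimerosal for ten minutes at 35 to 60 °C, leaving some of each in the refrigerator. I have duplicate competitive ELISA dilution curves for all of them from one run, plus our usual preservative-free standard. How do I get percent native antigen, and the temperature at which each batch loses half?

Use the refrigerated thimerosal batch as the reference for heated thimerosal samples, and the refrigerated plain batch for the rest.

Thimerosal stays in the supernatant and reaches the coated wells, where it can reduce maximum optical density (OD) and change the slope, apparently by affecting the coating or antibody. Your usual standard could interpret that lost signal as extra antigen and conceal heat damage.

1. Fit each refrigerated batch independently to OD = bottom + (top − bottom)/(1 + (x/EC50)^slope), with x as nominal concentration. Only coinciding curves would justify one standard.
2. Carry each batch's plateaus and slope into its heated samples, fitting EC50 alone. Inspect the residuals for a change of shape.
3. Compute percent remaining as 100 × reference EC50/sample EC50, and interpolate the temperature at 50%.
4. Confirm 80–120% recovery of known dilutions and relative standard deviations within 20% for both batches.

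Thimerosal may still lower the half-loss temperature by several degrees, because matching leaves real destabilization visible. Keep both batches together in any repeat, as that temperature can drift a few degrees between days.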